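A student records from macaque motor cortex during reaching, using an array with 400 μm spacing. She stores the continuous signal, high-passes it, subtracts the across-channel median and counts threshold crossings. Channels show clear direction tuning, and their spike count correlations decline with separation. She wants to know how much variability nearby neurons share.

**Why might her correlations mislead?**

Residual shared background can drive electrodes across threshold together, inflating correlations despite normal tuning and waveforms.

**What should she do before thresholding?**

She should whiten her voltages X with W = E(Λ + εI)^(−1/2)Eᵀ, where EΛEᵀ is their channel covariance and ε stabilizes small eigenvalues. She then refits W on X, omitting events beyond 3σ in WX, transforms everything and detects at about −6 background standard deviations.

**How can she verify the benefit?**

Evidence is sparse, so she should check that excess ±0.5 ms coincidences disappear while rates hold.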